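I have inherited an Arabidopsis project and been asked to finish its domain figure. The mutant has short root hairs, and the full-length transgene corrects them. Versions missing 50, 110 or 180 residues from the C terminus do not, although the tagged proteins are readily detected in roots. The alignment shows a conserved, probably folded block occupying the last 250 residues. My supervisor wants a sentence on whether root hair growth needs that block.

Sketching the constructs, I see that they retain 200, 140 and 70 residues of the block. Nobody has made a plant expressing the protein without it. Any of those stumps could fold badly and disable the rest while still giving a good band, so the three failures may be one artifact repeated. Cutting further could bring growth back.

My priority is to remove the whole block, with deletions of about 250, 260 and 270 residues, after checking that these spare the neighboring domain. I will also express the block alone. I will measure hair length in several independent lines per construct, setting the mutant to 0% and full-length rescue to 100%, and plot rescue against endpoint. Lines with odd localization stay in the analysis.

Reproducible rescue would make the block dispensable for hair growth on our plates, with any shortfall reported. Failure at every endpoint, with normal abundance and evidence of folding, would support a requirement. For now my sentence is: "These truncations abolish rescue, and whether the block is required remains unresolved."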